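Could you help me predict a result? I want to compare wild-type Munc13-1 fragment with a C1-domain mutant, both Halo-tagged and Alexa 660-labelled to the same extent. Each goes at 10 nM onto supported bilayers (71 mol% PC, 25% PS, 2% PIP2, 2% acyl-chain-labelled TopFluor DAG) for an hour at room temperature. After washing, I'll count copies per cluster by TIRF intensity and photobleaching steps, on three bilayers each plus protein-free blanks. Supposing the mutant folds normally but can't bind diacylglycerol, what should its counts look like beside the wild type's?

Let's start with what is available on the membrane. At roughly 0.7 nm² per lipid, we have 1.4 million lipids per µm² in the upper leaflet, including about 30,000 each of DAG and PIP2 and 350,000 PS. Protein at 10 nM is six molecules per µm³, so a solution layer a few hundred micrometres deep supplies roughly 2,000 per µm². Diffusion covers that depth in about an hour. DAG won't run out, and both proteins have similar access to the surface.

Could the TopFluor group change the result? It might alter lipid packing or favour DAG-rich patches, shifting the absolute cluster size. To erase our comparison, though, it would have to abolish C1 recognition or recruit protein strongly without C1. The domain mainly recognizes the glycerol and ester region, while the dye sits down among the chains. Both proteins also see the same lipid, so a modest shift is plausible but loss of the contrast is unlikely.

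We should also ask whether PS and PIP2 could substitute for DAG. They outnumber it more than tenfold and can hold the mutant through C2B and nearby basic surfaces, so we shouldn't expect an empty bilayer. But that binding lacks the C1 anchor that concentrates and orients protein at DAG sites. At 10 nM, followed by washing, it is unlikely to sustain equally large assemblies. Keeping spots below roughly one per µm² will limit chance overlaps that mimic clusters.

We should therefore expect lower copy numbers for the mutant, with mostly dim spots bleaching in one or two steps, few larger clusters, and probably less bound protein overall. Wild type should show some monomers plus a clear population of brighter, multistep clusters. Equal labelling makes that comparison fair, with intensity the better measure once steps become too numerous to resolve. The mutant should resemble wild type on a DAG-free bilayer, and the blanks should be nearly empty in the Alexa 660 channel.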